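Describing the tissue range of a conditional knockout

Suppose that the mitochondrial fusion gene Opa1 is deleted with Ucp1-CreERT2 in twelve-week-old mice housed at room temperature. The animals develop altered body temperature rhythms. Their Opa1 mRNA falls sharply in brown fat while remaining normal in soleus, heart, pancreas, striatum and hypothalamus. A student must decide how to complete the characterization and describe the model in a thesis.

Survey a fluorescent reporter cross before selecting any more tissues for PCR. Ucp1-CreERT2 is highly selective for brown fat, yet it can recombine in scattered choroid plexus cells while sampled brain regions appear untouched. Even a generous organ panel tends to omit this structure, and homogenizing the whole brain would bury its signal.

Pair the same driver line with Rosa26-tdTomato, and induce at twelve weeks using the original schedule and temperature. Cre-negative animals reveal autofluorescence, while carriers given no tamoxifen reveal leak. Scan the organs under a fluorescence stereomicroscope, then cut sections, including ventricles with their plexus preserved.

Each labeled site is only a candidate, because loci differ in how readily they recombine. Dissect it for deletion-specific PCR, or probe the missing Opa1 exon in situ. Where confirmed loss could plausibly affect temperature rhythms, repeat the experiment with local deletion or a second driver.

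The thesis should specify the tissues assayed, mention the choroid plexus, and say whether it was inspected. Support for that site is narrow and descriptive, with no physiological consequence established.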